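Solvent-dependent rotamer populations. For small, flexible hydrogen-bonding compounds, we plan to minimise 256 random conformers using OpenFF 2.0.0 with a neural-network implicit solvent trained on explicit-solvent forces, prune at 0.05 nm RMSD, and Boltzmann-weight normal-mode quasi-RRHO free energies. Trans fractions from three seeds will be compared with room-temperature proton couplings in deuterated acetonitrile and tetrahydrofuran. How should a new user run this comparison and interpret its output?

Run each solvent and seed separately, sum the Boltzmann weights of the trans conformers at the NMR temperature, and compare the mean with the fraction derived from vicinal couplings. Agreement within roughly 0.1, with the right direction for any clearly resolved solvent shift, is a good result.

Check that retained structures have no imaginary frequencies, and count mirror-image gauche forms consistently. Include hydrogens in the RMSD, allowing for equivalent atoms, so that distinct hydrogen-bonding arrangements survive pruning. Rotation is fast on the NMR timescale, so the trans fraction is (Jobs − Jgauche)/(Jtrans − Jgauche), using substituent-corrected Karplus values for the proton pair in each rotamer.

For small molecules, 256 starts should usually find the important minima, and agreement between seeds supports that. Their spread measures sampling precision only. An energy error of 1 kJ/mol moves an evenly balanced population by about 0.1, and the limiting couplings add their own uncertainty. The difference between solvents is usually more reliable than either absolute fraction, because force-field and Karplus errors partly cancel.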